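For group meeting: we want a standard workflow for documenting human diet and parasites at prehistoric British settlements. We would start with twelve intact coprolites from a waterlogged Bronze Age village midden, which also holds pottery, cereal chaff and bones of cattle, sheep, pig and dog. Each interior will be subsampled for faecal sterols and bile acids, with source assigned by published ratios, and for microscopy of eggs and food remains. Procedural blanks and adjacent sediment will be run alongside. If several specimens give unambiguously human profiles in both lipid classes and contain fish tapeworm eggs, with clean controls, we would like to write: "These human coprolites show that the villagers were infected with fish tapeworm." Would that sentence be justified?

If the villagers were infected, I would expect human lipids and tapeworm eggs together inside the coprolites. What else could put them there?

Eggs or lipids might move through a wet midden, but interior sampling and clean adjacent sediment answer that, and the blanks cover laboratory contamination. Could eggs simply have passed through with a meal? Fish carry the larvae, not the egg-laying adults, so eating fish would not do it. Eating an infected mammal's gut contents might, but that is a strained explanation for several specimens.

That leaves the question of who produced the faeces. Cattle and sheep should be separated by their plant-derived stanols, and pigs by hyodeoxycholic acid. Dogs are harder. They were present, they host fish tapeworm, and their major faecal bile acids overlap with ours. The distinction rests heavily on dogs making little coprostanol.

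But village dogs can eat human faeces, and swallowed coprostanol would largely pass through. Because a dog contributes few such stanols itself, the human input could dominate the ratios, while the bile acids need not contradict them. A dog scavenging both excrement and raw fish scraps could therefore leave human-looking lipids alongside eggs from its own worm, even if no villager was infected. Several specimens could reflect the same habit, and every control would still be clean.

Would anything planned expose this? Abundant cholesterol or gnawed bone would point towards a dog, but their absence would not exclude one. Host DNA should help, since a dog sheds its own gut cells whatever it eats, although preservation is uncertain.

So the sentence is not justified on these results alone. I would add host DNA analysis of the egg-positive interiors, and claim infected villagers only where authenticated ancient DNA supports a human producer. Otherwise I would write: "Fish tapeworm was present at the settlement, in coprolites with human-like lipid profiles."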